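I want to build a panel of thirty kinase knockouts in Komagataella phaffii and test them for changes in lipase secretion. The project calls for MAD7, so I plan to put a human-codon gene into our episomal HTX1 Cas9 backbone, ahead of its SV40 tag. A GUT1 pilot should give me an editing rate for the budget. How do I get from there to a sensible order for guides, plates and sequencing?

Most people would swap the nuclease, run the pilot, and try more guides if mutants were scarce. I would be budgeting around a poor construct if I did that. In this yeast and vector, human-codon MAD7 with the SV40 NLS gives few or no GUT1 mutants, while the same gene with the host's Set7 NLS edits far better. The plasmid has to be right before the arithmetic is useful.

First, I'll put the Set7 NLS on the C-terminus in place of SV40 and use Inscripta's E. coli guide scaffold.

Second, I need a good coding sequence. Even with Set7, editing ranges from about a fifth to nine-tenths of colonies across human codon optimizations, which is more than a fourfold difference in picking. If I can get a sequence that already edits well with Set7, I'll copy it exactly and tell the vendor not to reoptimize. Otherwise I'll compare several. Switching to K. phaffii codons is no safe shortcut, since such a gene can fail with Set7 yet edit with SV40.

Third, I'll transform 100 ng each of matched Set7 and SV40 plasmids side by side, with one proven GUT1 guide at a TTTN PAM. I'll patch about 40 random colonies each and count those that grow poorly on 1% glycerol minimal plates but normally on YPD.

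Fourth, I'll read the result. If Set7 is far higher, I keep it. If both are high, the tag isn't limiting with that guide. If both are low, I examine the coding sequence, scaffold and guide expression.

Finally, the budget. Good GUT1 editing won't ensure success elsewhere, and with one guide per gene I should expect even a good Set7 construct to edit only about a quarter of kinase genes. I'll compare both tags at a few kinases and change the guide first wherever a working construct fails. I'll order the Set7 builds now, then size the main order from those kinase results, with spare guides for each gene.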